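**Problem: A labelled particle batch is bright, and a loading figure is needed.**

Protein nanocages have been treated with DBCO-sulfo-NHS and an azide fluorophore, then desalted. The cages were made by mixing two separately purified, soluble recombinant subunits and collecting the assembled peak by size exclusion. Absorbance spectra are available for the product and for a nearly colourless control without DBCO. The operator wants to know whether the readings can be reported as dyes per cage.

A bulk reading adds up the dye on every kind of particle present, so its meaning depends on what the sample contains. In Gag virus-like particle harvests from cell culture, co-purified extracellular vesicles can hold almost all of an amine-directed label, and their contribution must be tested first. Cages assembled from purified soluble subunits have no such companion population. Use the standard degree-of-labelling calculation.

1. Blank the spectra against buffer, and read the absorbance at 280 nm and at the dye maximum, Amax, with a 1 cm path.
2. Calculate dye concentration as Amax divided by the dye's molar extinction coefficient.
3. Calculate cage concentration as (A280 − CF × Amax)/ε. Here CF is the dye supplier's correction factor, and ε is the summed extinction coefficient of all subunits in one cage. Allow for linker absorbance at 280 nm, or use a compatible protein assay.
4. Divide dye concentration by cage concentration, and subtract the control's ratio.

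Report the result as mean dyes per cage. No vesicle control or correction is needed.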